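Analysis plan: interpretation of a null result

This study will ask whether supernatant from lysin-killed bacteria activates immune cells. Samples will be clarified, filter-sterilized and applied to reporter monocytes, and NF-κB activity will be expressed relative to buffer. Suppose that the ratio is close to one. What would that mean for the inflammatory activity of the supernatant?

A baseline reading can arise from inactive material or from activity lost in the filter. Filtration abolishes the NF-κB response to supernatant from GRC-ML07-killed Pseudomonas aeruginosa, and other systems need checking for the same loss. We will therefore assay each preparation both unfiltered and filtered, with buffer and lysin-only controls. Inclusion will require viable monocytes and no colonies after overnight plating of either portion. A lower filtrate signal will mean that filtering underestimates activity, while two baseline signals will say nothing about filtration. The unfiltered response will be the primary outcome.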